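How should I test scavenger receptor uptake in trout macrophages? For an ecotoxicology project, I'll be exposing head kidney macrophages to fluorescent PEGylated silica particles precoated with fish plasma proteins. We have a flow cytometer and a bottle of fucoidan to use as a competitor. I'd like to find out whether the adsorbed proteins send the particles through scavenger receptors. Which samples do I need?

Run uncoated silica beside the coated silica, and test both with vehicle and with the same dose of fucoidan.

Comparing only the coated samples assumes that fucoidan can do nothing except block. Yet at a high dose it raises uptake of bare PEGylated polymersomes by serum-free mouse RAW 264.7 macrophages, and nobody knows why. If coated particles got that boost too, it might hide inhibition, though this is unproven. The rise is known for one polymer, one cell line and one supplier's fucoidan, so you need to see whether trout cells and silica show it.

1. Wash the cells and use serum-free medium, so that serum proteins cannot coat your bare particles.
2. Set up the four conditions for every surface chemistry, plus cells without particles.
3. Pretreat with fucoidan or vehicle, then add particles. The mouse cell protocol is 2.5 mg/mL for 30 minutes, followed by particles for 2 hours. It runs at 37 °C, which is too warm for trout cells, so it needs checking at your normal culture temperature.
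4. Measure median fluorescence and subtract the cell-only value.
5. Check viability at your dose, and surface receptor levels if you have a suitable antibody.
6. Titrate with bare particles at every dose. In the mouse system, inhibition appears at 2.5 mg/mL but not at 0.25 or 0.025 mg/mL, so a low-dose negative says little.

If bare uptake rises while coated uptake falls, you have support for a fucoidan-sensitive route that depends on the plasma proteins. If bare uptake rises and coated uptake holds or rises, receptor involvement remains unresolved. Unchanged bare uptake gives no sign of this problem, and reduced bare uptake means that inhibition cannot be put down to the coating alone.

Naming a receptor would take a specific test, such as knockdown. For now, run all four conditions and read the bare pair first.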